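Anyone testing a sanitizer against bacterial viruses would expect each plaque, a clear spot in a lawn of bacteria, to represent one survivor. Polymeric biguanide, however, can gather intact viruses into clumps. Ten in a clump make one plaque, which looks like a 90% kill although none has died.

An engineer testing a magnetic separator can be misled too. RNA-loaded beads stick together in pure water, probably through their RNA. Each clump behaves as one big, easily caught particle, so the machine seems better at collecting single beads than it is. In both cases, a crowd has been mistaken for an individual.

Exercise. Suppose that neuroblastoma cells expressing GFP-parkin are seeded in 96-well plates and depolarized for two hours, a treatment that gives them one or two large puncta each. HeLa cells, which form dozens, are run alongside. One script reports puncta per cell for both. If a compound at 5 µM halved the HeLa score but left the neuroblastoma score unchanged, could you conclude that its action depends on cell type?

Solution. The lines package their signal differently, and an object count is blind to changes within a package. The large punctum corresponds to the clump of viruses or beads, and recruited parkin to its contents. Reduce those contents and a smaller, dimmer punctum remains, still worth one. Clumping exaggerates the performance of the sanitizer and separator, but here it conceals that of the compound, so the neuroblastoma cells could falsely appear resistant.

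The conclusion therefore doesn't follow, even if counts distinguish depolarized from resting cells. Nothing needs breaking apart, because the images already record size and brightness. Confirm that segmentation keeps the largest clusters. Then calculate each cell's summed punctum area and its punctum-to-cytoplasm ratio of mean fluorescence, across several doses and independent plates. Inspect the mitochondrial channel, since altered clustering also changes area. Lower area and intensity at similar counts would support inhibition in the neuroblastoma line as well.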